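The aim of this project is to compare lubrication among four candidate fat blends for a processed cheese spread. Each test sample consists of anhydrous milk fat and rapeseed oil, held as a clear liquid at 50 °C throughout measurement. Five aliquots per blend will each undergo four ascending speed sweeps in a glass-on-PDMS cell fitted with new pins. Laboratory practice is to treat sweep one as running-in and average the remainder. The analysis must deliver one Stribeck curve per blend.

A rushed summary that pooled every trace would mix the settling of new pins into the blend comparison and count repeated sweeps as independent replicates. The laboratory's normal procedure, applied aliquot by aliquot, avoids both errors.

Discarding sweep one would be questionable for the finished spread. There, sliding is thought to turn dispersed fat into a lubricating layer, so later sweeps may no longer represent the original emulsion. Our samples are water-free, fully melted fats forming a single liquid phase. They contain no emulsion to break, and the customary analysis will therefore be used.

Sweep one will be excluded. For each aliquot, friction at each speed will be calculated as (μ₂ + μ₃ + μ₄)/3, where the subscripts identify sweeps. Each blend's Stribeck curve will be the mean of its five aliquot curves, reported with their standard deviation. The retained sweeps will be overlaid as a routine check that the pins have settled. Blends will then be compared at 1, 10 and 100 mm/s under the same load and temperature.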